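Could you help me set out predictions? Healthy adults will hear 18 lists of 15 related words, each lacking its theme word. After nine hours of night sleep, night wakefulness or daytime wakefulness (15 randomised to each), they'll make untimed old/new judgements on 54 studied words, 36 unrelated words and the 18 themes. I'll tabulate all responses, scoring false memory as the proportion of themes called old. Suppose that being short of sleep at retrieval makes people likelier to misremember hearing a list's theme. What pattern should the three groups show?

Let's follow one theme word. We never play it, but its 15 associates bring it to mind or leave a gist that fits it. Over nine hours that trace can fade or consolidate, while details distinguishing heard from imagined words get lost. At test, we either reject the familiar theme or accept it. Only the night-wake group makes that decision sleep deprived, since the day-wake group has also spent nine hours awake but slept the previous night.

Could an "old" enter our count another way? Tired people might simply say it more readily to everything. To explain the effect, that shift would have to be large enough to raise acceptance of unrelated words too, and probably studied words. We tabulate both, so we would see it, and untimed judgements give little reason for hurried guessing. Finally, we divide by 18, with no responses left behind, so each extra theme adds about 5.6 percentage points.

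Under your supposition, we predict the highest proportion of themes called old after night wakefulness, with night sleep and daytime wakefulness lower and roughly alike. We expect no comparable rise for studied or unrelated words. The night-sleep comparison matches testing time, while the daytime comparison separates sleep deprivation from merely staying awake after learning.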